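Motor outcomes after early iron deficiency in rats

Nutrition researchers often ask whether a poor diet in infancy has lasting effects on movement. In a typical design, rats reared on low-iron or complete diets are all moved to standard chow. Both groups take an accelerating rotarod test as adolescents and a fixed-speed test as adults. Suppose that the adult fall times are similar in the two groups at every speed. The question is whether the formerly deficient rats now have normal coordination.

Fall times arise from two things together: an animal's underlying coordination and what it has learned about the rod. The adolescent sessions gave these rats practice. If impaired rats profited more than controls, the groups could now match at all speeds despite a lasting deficit.

List each rat's earlier trials and the ages at which they occurred, whatever the protocol. Ideally, reserve animals from both diets for a first rod test in adulthood. Where none remain, add a demanding new task, such as a rapidly reversing rod, and repeat the familiar test that week to control for age. Examine trials and sexes separately. A deficit limited to untrained rats or the new task suggests learned compensation, while normal scores there too support normal coordination. Without either check, report the null as coming from previously trained rats, with compensation not excluded.

This caution is extrapolated from limited evidence in mutant mice. To verify it in rats, randomise animals within each diet to practice or none, test them at one age, and estimate the interaction between diet and practice.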